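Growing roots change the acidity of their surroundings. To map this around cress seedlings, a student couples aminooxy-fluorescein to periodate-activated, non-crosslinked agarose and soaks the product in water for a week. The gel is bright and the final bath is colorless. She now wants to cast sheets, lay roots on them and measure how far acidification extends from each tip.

Purify the agarose first, because even weeks in water can leave much of its dye unbound and able to blur the map. Dissolve it completely in DMSO (20 mL per 150 mg dry agarose), precipitate with acetone, filter, and soak overnight in 200 mL acetone. Rinse, dry and recast.

Colorless baths cannot exclude slowly released dye, so test the gel itself by fluorescence recovery after photobleaching. Bleach several 10 µm spots and watch each for 500 seconds, following one for 1–2 hours. They should stay dark. If they brighten, repeat the purification.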